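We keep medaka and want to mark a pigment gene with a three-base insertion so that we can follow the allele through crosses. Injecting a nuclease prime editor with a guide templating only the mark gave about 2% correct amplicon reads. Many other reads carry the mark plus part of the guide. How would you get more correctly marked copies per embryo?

Most people would first block scaffold copying with an abasic spacer, as in human cells. In zebrafish embryos, though, that tidies the edited reads without detectably adding correct ones, whereas a homology arm gives several times more. Medaka may differ, so test this directly.

Redesign the guide to template your mark followed by about 13 bases matching the DNA beyond the cut, giving the new strand somewhere to anneal. Inject it alongside your original, sequence about ten embryos apiece, and choose by correct reads over total reads, keeping unedited reads in the denominator.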